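Why should purified cellulose seem short of glucose? Coarse grades can remain partly undissolved after the standard hour in acid, probably because penetration is slow. Milling and longer swelling recover more. Any timed treatment of compact material may thus measure the speed of entry along with what is there.

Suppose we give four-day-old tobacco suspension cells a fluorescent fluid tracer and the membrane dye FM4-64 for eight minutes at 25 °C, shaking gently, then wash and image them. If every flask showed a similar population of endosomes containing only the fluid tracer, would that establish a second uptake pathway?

Here too the clock runs while reagents cross a barrier, so slow entry can resemble absence. The cell wall corresponds to the coarse particle, and the dyes to the acid. Should one dye get through first, early vesicles would lack the other, suggesting a second pathway in every flask alike. Chara's wall probably has this effect, which is grounds for checking tobacco.

Single labels after a brief warm pulse are therefore insufficient evidence. Unlike powder, cells keep forming vesicles while we wait, so the extra time must be spent cold. Load both dyes together on ice, starting with 45 minutes, wash cold, rewarm and verify recovery. Compare with warm-loaded cells after an equal chase. If the single-labelled population mostly disappears, attribute it provisionally to staining or detection.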